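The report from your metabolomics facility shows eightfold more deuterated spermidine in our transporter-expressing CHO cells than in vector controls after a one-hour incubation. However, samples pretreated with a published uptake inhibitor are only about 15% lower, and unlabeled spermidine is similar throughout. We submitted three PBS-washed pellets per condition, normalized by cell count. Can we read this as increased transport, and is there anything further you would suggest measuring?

Yes, increased transport is the most likely explanation, provided the three replicates agree. Cells cannot synthesize the deuterated tracer, and an unchanged unlabeled pool is reasonable after one hour and argues against a large normalization error. For now, we would report it as increased tracer accumulation, because a single endpoint also reflects binding, efflux and metabolism.

The weak inhibition doesn't overturn that result. We would consider these explanations, in order:

1. The inhibitor may not block this transporter well under your conditions. Many were characterized against endogenous uptake, and a competitive inhibitor loses its effect if removed after pretreatment or outcompeted by tracer. Keep it present throughout, titrate around the published dose, and use about 1 µM tracer. Benzyl viologen can leave uptake through overexpressed ATP13A4 unchanged, so if that is your pairing, pilot the competing substrate MGBG (10 µM, 30-minute pretreatment). It also inhibits polyamine synthesis, so unlabeled pools may shift.
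2. Uptake may have plateaued before one hour, letting inhibited cells catch up. Sample at 5, 15, 30 and 60 minutes, then test inhibition within the linear range.
3. Some tracer may be surface-bound, although that alone is unlikely to explain an eightfold difference between matched lines. Wash once with ice-cold PBS containing 1 mM unlabeled spermidine, then three times with plain PBS. Use separate PBS-only samples for endogenous spermidine, since carryover would inflate it.

The quickest informative follow-up is a 15-minute incubation in both lines under four conditions: tracer alone, continuous inhibitor, 100-fold excess unlabeled spermidine, and 4°C. If competition and cold both remove most of the difference, you have good evidence for saturable uptake, whatever the inhibitor does. Use three independent cultures, and heat-inactivate any bovine serum in the medium to limit spermidine oxidation.

To attribute uptake to the transporter's own activity, the strongest control is an inactive mutant with similar expression and localization.

We would also measure labeled and unlabeled spermine, putrescine and N1-acetylspermidine, since conversion can make you underestimate import. If the original acquisition covered those masses, the existing data may be enough. Save some medium next time too, so that tracer depletion can be checked.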